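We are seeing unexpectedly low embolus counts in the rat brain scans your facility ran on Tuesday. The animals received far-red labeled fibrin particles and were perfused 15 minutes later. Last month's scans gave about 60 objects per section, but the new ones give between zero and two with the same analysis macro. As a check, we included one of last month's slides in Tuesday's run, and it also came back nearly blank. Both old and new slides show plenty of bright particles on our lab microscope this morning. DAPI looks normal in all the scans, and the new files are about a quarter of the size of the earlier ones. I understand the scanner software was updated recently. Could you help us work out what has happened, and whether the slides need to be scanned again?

This points to our scan settings, and yes, the slides will probably need rescanning. Your control slide and microscope check show the samples are fine. The update may have reset the profile, so we'll compare both runs' metadata in this order:

1. Quarter-size files suggest 2×2 binning, a lower magnification or a downsampled export. Particles could then fall below your macro's pixel cutoff.
2. If the images themselves look blank, we'll check the far-red filter, exposure, channel order and bit depth.
3. A lost z-stack could also shrink files and miss particles.

If the raw files are intact, re-exporting may be enough. Otherwise, we'll restore the settings and confirm about 60 objects per section on your old slide before rescanning everything. Please keep the slides cold and dark, and send us your macro.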